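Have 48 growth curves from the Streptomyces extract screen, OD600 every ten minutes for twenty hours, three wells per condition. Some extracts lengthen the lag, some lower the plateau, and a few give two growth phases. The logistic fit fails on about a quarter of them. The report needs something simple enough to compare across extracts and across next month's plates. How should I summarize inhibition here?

Use the area under each growth curve, expressed as percent inhibition relative to the solvent control on the same plate. It needs no model, responds to both longer lags and lower plateaus, and handles two growth phases, so you can keep the curves that the logistic fit rejects.

For each well, subtract the blank and integrate OD600 from 0 to 20 hours with the trapezoid rule. Use medium plus extract as the blank, since Streptomyces extracts are often colored. If you didn't run those, subtract the mean of each well's first three readings. Percent inhibition is then 100 × (1 − sample area / mean control area). Report the mean and standard deviation of the three wells, and keep negative values, which may reflect nutrients in the extract. Plot everything first to catch bubbles or precipitation.

Area alone can give a delayed culture and a stunted one the same score, so add two descriptors. One is the delay relative to the control in reaching a fixed threshold, such as a corrected OD of 0.1. The other is maximum OD as a percentage of the control, after smoothing with a five-point running median. Record wells that never cross the threshold as "not reached", and simply flag the two-phase curves. If many cultures are still rising at 20 hours, call the second measure final OD.

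For next month, keep the medium, inoculum, volume, temperature, shaking, solvent concentration and extract dose the same. The time window matters too, because a longer run makes a delay look less inhibitory. Put about six solvent controls and a partially inhibitory reference antibiotic on every plate, avoid the outer wells, and rerun two or three of this month's extracts to measure drift.

In the report, show the extracts ranked by inhibition, with one example curve for each pattern. The three wells are technical replicates, so confirm the best hits with independent cultures and a dilution series.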